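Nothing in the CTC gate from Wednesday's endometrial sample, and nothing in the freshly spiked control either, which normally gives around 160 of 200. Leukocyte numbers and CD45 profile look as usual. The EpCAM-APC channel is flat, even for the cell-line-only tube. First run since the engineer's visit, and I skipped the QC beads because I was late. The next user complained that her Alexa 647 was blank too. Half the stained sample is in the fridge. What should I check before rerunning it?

The red laser is most likely off, disconnected or mistimed after the service. Two users losing the same channel, including your cell-line-only tube, points to the instrument, and a normal CD45 profile fits if it uses another laser. Wednesday's result is invalid rather than negative.

Keep the sample cold and dark, and run the QC beads first, looking at every red-laser detector.

- If all are flat, check that the laser is enabled, warmed up and reporting power. If it is on, rerun the laser delay calibration. Persistent failure means calling the engineer back about alignment, a shutter or an interlock.
- If only APC is flat, check that its filter (usually around 660/20) and mirror are correctly seated, and that the detector voltage is right.
- If the beads pass, compare your template's configuration and voltages with the last good run.

Then confirm with APC capture beads or freshly stained cells, followed by a spiked control. Only load the patient sample once recovery is back near 160 of 200, flushing and running a blank first to avoid carryover.

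If it can't be repaired today, use another cytometer with the same controls. Failing that, fix any unfixed cells in 1 to 2% formaldehyde for 15 minutes and wash, remembering that this invalidates DAPI or PI viability gating. Record the delay, and calculate the count using half the original blood volume.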